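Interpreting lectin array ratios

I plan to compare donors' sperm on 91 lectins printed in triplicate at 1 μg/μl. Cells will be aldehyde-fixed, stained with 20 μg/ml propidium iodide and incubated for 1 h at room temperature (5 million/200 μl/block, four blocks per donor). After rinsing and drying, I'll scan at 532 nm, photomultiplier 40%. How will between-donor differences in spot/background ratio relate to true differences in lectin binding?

Let's start with what makes a spot bright. Propidium iodide reports DNA, and fixed sperm carry nearly equal amounts, so with consistent staining we are essentially counting the cells that each lectin holds through the rinse.

Could five million cells fill most spots and hide donor differences? If we assume a block of roughly 50 mm² and a head footprint of roughly 12 µm², we have about one layer of heads if every cell settles. That is a generous supply, but not all will settle within the hour, and landing on a spot is different from staying there. Retention requires enough lectin–glycan bonds to survive washing, so weak and moderate binders should remain partly covered. To lose the comparison, we would need most of 91 very different lectins to retain nearly every arriving cell. A plateau at the strongest few is much likelier, and a half-load block, with a check for clipped pixels, would identify them.

Now we look at the denominator. A 20% rise in background lowers the ratio by about 17% if spot intensity stays constant. That matters for small differences, but it would shift many lectins together, and we would see it in the raw backgrounds.

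So we can expect the ratios to track real differences in lectin binding, with a higher ratio generally meaning more sperm retained, and we can keep the planned loading. We should compare donors within each lectin and read the size semi-quantitatively: differences compress near background and at the brightest spots, and twice the ratio need not mean twice the glycan per cell.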